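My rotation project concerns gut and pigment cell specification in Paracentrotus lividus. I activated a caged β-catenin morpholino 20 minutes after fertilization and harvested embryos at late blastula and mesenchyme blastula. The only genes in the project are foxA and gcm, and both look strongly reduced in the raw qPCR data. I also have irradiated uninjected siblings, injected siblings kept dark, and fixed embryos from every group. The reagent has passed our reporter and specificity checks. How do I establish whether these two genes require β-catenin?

Your existing samples can answer this through a normal knockdown comparison.

A block at 20 minutes misleads when the protein made by then is enough to activate the gene being tested. That is true of skeletogenic genes such as alx1 and tbr in this species. They can remain near control levels in animalized embryos, and exposing their dependence takes a block before fertilization.

Your two genes report on other lineages. Non-skeletogenic mesoderm, marked by gcm, takes around 6 hours of β-catenin production to activate, and endoderm, marked by foxA, takes around 8. Those figures are approximate, but your block falls hours short of either. The early protein is not enough to hide their dependence, so proceed as planned.

1. Check the quality of the amplification, and make sure the reference genes hold steady across groups. This rules out low RNA input as the reason for the weak signals.
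2. Normalize foxA and gcm to those references, correcting for primer efficiency if necessary.
3. Divide each normalized knockdown value by that of irradiated uninjected siblings from the same batch and stage. This accounts for the light exposure.
4. Examine the injected siblings kept dark. Their expression should be much closer to normal, although a minority may gastrulate late.
5. Display the biological replicates for each stage separately. Low expression at late blastula points to failed activation, and the mesenchyme blastula sample shows whether it stays low.
6. Use the fixed embryos for in situ hybridization, developing all groups for the same time, to see whether the vegetal expression domains have shrunk or disappeared.
7. If both transcripts reproducibly fall below half of control levels, report that their normal expression requires β-catenin.

State the release time in your methods. The result will establish a requirement, though it will not tell you whether β-catenin acts directly on either gene.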